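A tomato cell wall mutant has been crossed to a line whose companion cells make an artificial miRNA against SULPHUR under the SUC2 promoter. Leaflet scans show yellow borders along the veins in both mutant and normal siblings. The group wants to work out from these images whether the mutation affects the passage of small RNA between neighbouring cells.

Concluding that movement is normal could overlook a real defect. Bleaching reflects local spread plus phloem delivery. Phloem entry mostly uses primary plasmodesmata, so yellow borders can survive a shortage of secondary ones.

To isolate local spread, express the miRNA epidermally, as ATML1 does in Arabidopsis. Bleaching then requires crossing secondary plasmodesmata, and impaired crossing partially regreens the blade, ideally leaving epidermal silencing intact. Since arrival also depends on supply, calculate mesophyll miRNA divided by epidermal miRNA. A ratio below the siblings' suggests impaired movement, even with reduced abundance. This extrapolates from Arabidopsis, so verify promoter specificity in tomato.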